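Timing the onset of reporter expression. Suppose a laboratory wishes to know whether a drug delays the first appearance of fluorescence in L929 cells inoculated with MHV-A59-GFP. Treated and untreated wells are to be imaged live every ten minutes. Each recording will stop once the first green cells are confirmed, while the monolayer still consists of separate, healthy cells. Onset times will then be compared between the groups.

GFP alone is the appropriate measurement for this design. Later in this infection, when cells have fused and begun to die, some syncytia lack fluorescence, and searching for clustered nuclei becomes worthwhile. These recordings end before either fusion or death, so such a search would add nothing.

Set a fluorescence threshold from uninfected wells and hold illumination constant. Define onset as the first frame in which a cell exceeds the threshold and remains above it in the next frame. Compare those times across replicate treated and untreated wells.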